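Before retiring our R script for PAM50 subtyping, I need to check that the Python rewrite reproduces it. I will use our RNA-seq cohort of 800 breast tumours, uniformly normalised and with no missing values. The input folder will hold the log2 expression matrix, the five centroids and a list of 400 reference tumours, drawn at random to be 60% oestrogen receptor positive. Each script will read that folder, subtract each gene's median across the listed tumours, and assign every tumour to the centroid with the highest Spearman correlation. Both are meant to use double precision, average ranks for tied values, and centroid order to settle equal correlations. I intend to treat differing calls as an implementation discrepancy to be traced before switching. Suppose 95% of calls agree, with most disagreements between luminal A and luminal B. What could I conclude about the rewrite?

Five percent of 800 is forty tumours, and luminal A and luminal B are where I would expect fragile calls. Their centroids are similar, and the tumours vary continuously in proliferation, so a small shift can move a borderline case across. But that only explains which calls would change first. Something must still differ between the two calculations for any call to change.

Could it differ with both scripts working correctly? PAM50 is sensitive to the tumours used for centring, and two random reference sets could easily produce luminal disagreements. Here, though, the draw happens once, and both scripts read the same saved list of 400. They should obtain the same medians. The matrix and centroids are shared too, and there are no missing values to handle differently. Any weakness in the normalisation or the 60% receptor balance would affect both alike.

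That leaves the arithmetic. R and Python may differ in the last digits of a double, but Spearman correlation depends on the ranks of just fifty genes. Rounding could matter only where two centred values, or the two best correlations, were equal or almost exactly so, and both scripts have the same rules for ties. I could imagine that accounting for an isolated tumour, but not for forty. A misaligned gene, a median taken over all 800 tumours or a different ranking rule could readily do so, while leaving the clear cases untouched.

I would conclude, with high confidence, that the scripts are not carrying out the same procedure and that the rewrite has not reproduced the original. That would not tell me which is wrong, since the R script might be the one departing from the specification. I will keep to my plan, comparing the medians, ranks and correlations for the discordant tumours to find the first step at which they diverge. The R script stays in service until I can explain the difference.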